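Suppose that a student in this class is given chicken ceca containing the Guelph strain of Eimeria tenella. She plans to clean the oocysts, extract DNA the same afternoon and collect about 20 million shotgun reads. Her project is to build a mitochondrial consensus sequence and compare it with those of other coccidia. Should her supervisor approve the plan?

To answer, ask which genome she needs. Oocysts fresh from the ceca can give a healthy amount of DNA and very few reads belonging to the parasite. That is serious when you want the nuclear genome. Even extracting at the end of sporulation can lose you some 90% of the depth you would have at five weeks, and harvest day is worse. A nuclear project therefore calls for about five weeks in 2% w/v potassium dichromate, with agitation at 21 °C.

But she wants a mitochondrial consensus. That genome is only about six kilobases long and is present in many copies, so a small share of the reads covers it well. Roughly 15 million total reads from fresh material are enough, and she will have 20 million. She may see a low overall mapping percentage, and it need not worry her. Storing the oocysts would delay an answer she can already get.

Her supervisor should say yes. She extracts that afternoon, maps to the mitochondrial reference and calls her consensus.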